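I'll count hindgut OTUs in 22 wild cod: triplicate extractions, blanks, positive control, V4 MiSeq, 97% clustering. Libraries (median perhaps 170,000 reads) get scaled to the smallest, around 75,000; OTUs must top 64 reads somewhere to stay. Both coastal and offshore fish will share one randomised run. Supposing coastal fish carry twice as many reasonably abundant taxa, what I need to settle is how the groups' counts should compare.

I'll follow a reasonably abundant taxon from the gut to the table. Its cells must lyse and its DNA must match the primers, and some will be left behind at both steps. Both groups get the same treatment, though, and the blanks will show what the reagents add. Its V4 sequence is then clustered at 97%, where it could merge with a close relative. That lowers absolute counts, but would erase the contrast only if the extra coastal taxa were nearly all close relatives of shared ones, which nothing here suggests.

On the sequencer, some of its reads could be assigned to another fish. Since an OTU need only pass the threshold somewhere, a stray read could count as a presence offshore. At a rough misassignment rate of 0.1%, however, a taxon with 500 reads per coastal library sheds half a read from each, spread over the whole run. Only the few dominant taxa should leak regularly, which could narrow the gap a little. Unexpected gut OTUs in the positive control will show how much.

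Next, scaling shrinks the median library by a little over half. Could my taxon vanish there or at the filter? The cutoff of 64 in 75,000 is about 0.085%, and it need be passed in only one sample. A taxon at 0.5% still has about 375 reads, and one at 0.2% has 150. Even if a dominant organism takes 90% of the reads, 7,500 remain, enough for dozens of others to pass. What gets left behind is mainly the rare tail, and the randomised shared run gives neither group a batch advantage.

I therefore expect coastal fish to show clearly higher counts, roughly twice the offshore ones. Merged relatives and shared low-level OTUs may pull the ratio somewhat below two, but the plan should recover the difference in reasonably abundant taxa.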